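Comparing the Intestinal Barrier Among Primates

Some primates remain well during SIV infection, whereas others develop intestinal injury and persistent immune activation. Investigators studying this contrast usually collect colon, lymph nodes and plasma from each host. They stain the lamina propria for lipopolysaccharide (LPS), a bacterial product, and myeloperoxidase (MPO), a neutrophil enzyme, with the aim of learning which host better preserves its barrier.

Neither stain can rank species by itself, because retained material and resident cells contribute to the signal. A healthy African green monkey has more of both markers than a healthy rhesus macaque, sometimes as much as a chronically infected one. Its epithelium is nevertheless whole, and its peripheral nodes are almost free of LPS.

Three criteria should be used instead. The foremost is change from the species' own uninfected baseline, weighed against individual variation. Measure 100 × positive area / tissue area in 9–12 fields at 200× and average per animal, including chronically infected rhesus as a positive control.

The second is epithelial continuity, measured with claudin-3 as 100 × damaged length / total length over three or four stitched stretches at 100×.

The third is spread, assessed by staining colon and a distant node for LPS and E. coli. Plasma LPS, soluble CD14 and intestinal fatty acid-binding protein supply corroboration.

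A failing barrier shows a rise, breaks and spread together. Because the green monkey evidence is limited, measure the baseline afresh in any new colony or host.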